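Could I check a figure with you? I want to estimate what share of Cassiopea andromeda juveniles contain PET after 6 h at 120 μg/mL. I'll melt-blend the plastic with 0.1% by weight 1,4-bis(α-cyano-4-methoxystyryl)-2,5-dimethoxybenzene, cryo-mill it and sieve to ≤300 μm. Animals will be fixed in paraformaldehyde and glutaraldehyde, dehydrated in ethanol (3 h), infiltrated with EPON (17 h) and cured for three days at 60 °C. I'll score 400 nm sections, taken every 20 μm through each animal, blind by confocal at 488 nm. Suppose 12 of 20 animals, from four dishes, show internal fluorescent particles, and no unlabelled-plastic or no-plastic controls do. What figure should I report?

The first thing I'd check is whether the dye survives embedding. Ethanol and liquid epoxy can strip a surface stain, but yours is blended through PET, which remains glassy at 60 °C, below its transition at roughly 75 °C. Taking a rough diffusion coefficient of 10⁻¹⁴ cm²/s, the dye would move less than a micrometre in three days, and the resin gels well before then. Emptying even a 20 μm particle would require diffusion around a hundred times faster. Chemical quenching faces the same barrier, because the resin components must get into the plastic.

A thin section should also hold plenty of signal. A loading of 0.1% is roughly 3 mM, giving about 700,000 dye molecules per square micrometre of a 400 nm slice. Even with off-peak excitation and 90% loss, fragments a few micrometres across should be visible. Your negative controls argue against fixative or algal autofluorescence being scored as plastic.

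The gaps between sections look more worrying, since you examine only 2% of the volume. However, any particle spanning 20 μm must cross a sampled plane. A lone 5 μm fragment has roughly a one-in-four chance, while ten scattered ones give about a 95% chance of at least one hit. Powder milled and sieved to 300 μm should have most of its mass in pieces well above 20 μm. A substantial undercount would require several of your eight negative animals to contain only a few fine fragments and nothing larger, which is possible but not the likeliest case.

I would report 60% (12 of 20 animals) containing detectable PET after 6 h at a nominal 120 μg/mL. The Wilson 95% interval is about 39–78%, somewhat wider if results cluster by dish. State the section spacing, and say whether particles lay in the gastric cavity or in tissue, since either counts as internal.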